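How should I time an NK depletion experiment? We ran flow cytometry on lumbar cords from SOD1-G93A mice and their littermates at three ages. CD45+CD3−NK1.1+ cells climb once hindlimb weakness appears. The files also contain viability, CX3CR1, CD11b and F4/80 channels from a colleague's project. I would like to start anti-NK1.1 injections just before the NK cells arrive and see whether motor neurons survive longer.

First establish that NK cells arrive at all. In symptomatic cord, microglia and F4/80+ myeloid cells can be NK1.1-positive and could account for your whole rise. Microglia upregulate Klrb1c, which encodes NK1.1, so Fc blocking will not settle this. Labs disagree about NK infiltration in this model, so check your files.

1. Divide live cells into CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and CD45-high CX3CR1− candidate lymphocytes.
2. Move F4/80+ cells out of the lymphocyte group. Keep the remaining CD11b+ cells, which include mature NK cells.
3. Multiply each compartment's count by its CD3−NK1.1+ fraction, judged against its own background.
4. At each age, divide each compartment's disease-minus-control difference by the total difference to get its share of the rise.

Then stain fresh cords, adding NKp46, CD49b and CD49a. Schedule depletion only if nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells accumulate, setting aside CD49a+ type 1 innate lymphoid cells. Even then, the antibody may affect other NK1.1-bearing cells, so better neuron survival would not by itself implicate NK cells.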